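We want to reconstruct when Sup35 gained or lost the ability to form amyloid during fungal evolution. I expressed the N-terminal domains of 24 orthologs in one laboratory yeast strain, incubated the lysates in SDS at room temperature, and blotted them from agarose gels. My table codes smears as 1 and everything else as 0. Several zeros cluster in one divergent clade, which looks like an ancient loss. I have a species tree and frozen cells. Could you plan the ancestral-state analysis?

First rebuild the table from paired boiled and unheated samples, assigning 1 for a polymer smear in either. Some amyloids stay out of agarose until boiled, so your apparent loss could be a clade with especially resistant aggregates. Collapse to monomer must not be a condition for a 1.

1. Lyse the cells and spin at 1,600 g for 10 minutes. Harder clearing risks removing large aggregates.
2. Bring each lysate to 1% SDS and 50 mM DTT in Tris-acetate-EDTA with glycerol, then divide it.
3. Incubate one portion in boiling water and one at room temperature, each for about 7 minutes. The unheated portion preserves amyloids that heat would destroy.
4. Run the portions as neighbors on 1.8% agarose with 0.1% SDS, with known amyloid and soluble controls. Transfer with the wells attached.
5. Verify that boiling dissolved the heat-sensitive control. Otherwise, repeat the heating.
6. Enter 1 for smears that disappear, persist or emerge on boiling, noting the latter two as heat-resistant. An emerging smear counts even when its partner lane is empty or has only monomer or well signal.
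7. Enter 0 for monomer alone in both lanes. Where nothing migrates in either, enter missing data until you have checked expression, clearing losses and transfer.
8. Corroborate positives by finding cellular assemblies that bind thioflavin T and survive 10 minutes in 10% 1,6-hexanediol with a permeabilizing agent. SDS resistance is not structural proof, and gel-like condensates can also survive hexanediol.
9. Fit equal-rate and unequal-rate gain and loss models to the revised table, reconstruct the ancestral states, and repeat with doubtful calls set to unknown.

Support for boiling-dependent migration is narrow and its frequency is unknown, so only the new gels can tell you whether it affects this clade. Remaining zeros apply to your constructs, host and expression conditions, since some domains need a resident prion to nucleate.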